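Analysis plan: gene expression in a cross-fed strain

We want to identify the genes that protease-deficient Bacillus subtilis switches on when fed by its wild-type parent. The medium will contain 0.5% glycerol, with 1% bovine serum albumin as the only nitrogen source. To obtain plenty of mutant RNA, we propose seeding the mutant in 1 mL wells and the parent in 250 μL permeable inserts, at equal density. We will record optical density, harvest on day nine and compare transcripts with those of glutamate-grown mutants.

The placement will be reversed before any RNA is collected. Counting cells as density times volume, the proposal makes mutants 1/(1 + 0.25), or 80%, of the connected culture. At that share, neither strain grows measurably on albumin within nine days, so we would be profiling stalled cells and calling them cross-fed.

The parent will go in the well and the mutant in the insert, giving 20% mutants. Both grow in this layout within nine days, static at 30°C, although yield may still be reduced. We will pool inserts to obtain enough RNA.

Laboratories differ in their results with such mixtures, and whether the stall is permanent is unsettled. A replicated pilot will therefore hold layout and parent inoculum constant, with 0, 20, 50 and 80% mutants at high and low albumin. Each culture will run to its plateau, and flat ones well past the parent-only plateau. Failure of parallel glutamate controls would suggest antagonism or a setup fault.

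We will set the harvest day from those curves and sequence only mutants that are demonstrably growing.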